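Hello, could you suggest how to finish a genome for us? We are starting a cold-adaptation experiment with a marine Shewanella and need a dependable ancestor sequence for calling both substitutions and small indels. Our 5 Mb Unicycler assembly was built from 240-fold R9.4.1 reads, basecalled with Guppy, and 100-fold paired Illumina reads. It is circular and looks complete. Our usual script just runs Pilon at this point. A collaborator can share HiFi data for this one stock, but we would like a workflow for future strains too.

I would replace that script with medaka followed by NextPolish. Both changes are needed. Short-read correction alone usually stalls at some dozens of errors, probably because it cannot tell repeat copies apart. Medaka can get you past that point, but it scatters homopolymer indels through the genome, and Pilon may miss enough of them to make the exchange a net loss. The same problem is far worse with ntEdit.

First, make sure your Illumina depth holds up along the whole chromosome, since the cleanup relies on it.

Second, apply a single round of medaka, using the model for your Guppy version and mode. Don't follow it with Racon. If you check accuracy now, you may find a couple of thousand errors. Please don't revert, and don't stop here.

Third, apply NextPolish four times in succession with the paired reads. That should bring you down to just a few errors. Since indels matter to you, I prefer it to Polypolish, which tends to leave more of them.

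Fourth, use the HiFi data to test the workflow, as I can't promise that it carries over to Shewanella or to the latest releases. Produce another finished assembly with only the medaka step left out. Assemble the HiFi reads as a reference and map them back. Exclude positions where depth or mapping quality is under 40, or where a second allele reaches at least 40% of the first allele's abundance. Align both candidates with MUMmer, tally substitutions and indels separately, and scale each tally by assembly length over aligned length.

Adopt whichever workflow ends with fewer errors, remembering that a gap of two or three could come from the reference itself. If you move to R10 flow cells for later strains, repeat the check.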